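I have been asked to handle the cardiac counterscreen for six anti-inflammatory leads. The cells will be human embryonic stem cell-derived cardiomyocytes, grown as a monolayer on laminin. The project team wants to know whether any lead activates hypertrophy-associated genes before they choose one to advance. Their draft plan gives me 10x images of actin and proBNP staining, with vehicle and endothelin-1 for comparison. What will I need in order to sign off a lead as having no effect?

I need qPCR for both NPPA and NPPB before I clear anything. Either transcript can climb about two- to fivefold with no visible shift in morphology or proBNP-positive counts, even while endothelin-1 stains convincingly. Those misses are known for protein kinase C modulators in one induced pluripotent line on gelatin. My cells and compounds differ, so I will treat them as a risk to check here.

I will seed 12-well plates at roughly 500,000 cells per well, dose for 24 hours alongside vehicle and 100 nM endothelin-1, and normalize to ACTB and 18S. Independent differentiations will be my replicates.

Why would the pictures miss a response? Perhaps flat, immature cells have little capacity to change shape, though that would not account for proBNP. Perhaps the imaging is just too coarse and noisy. Neither explanation is established, and comparing my images with qPCR will not separate them. My job is the same under both.

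I will sign off only leads whose upper confidence limits are under 1.5-fold for both genes, noting that this working threshold is unvalidated.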